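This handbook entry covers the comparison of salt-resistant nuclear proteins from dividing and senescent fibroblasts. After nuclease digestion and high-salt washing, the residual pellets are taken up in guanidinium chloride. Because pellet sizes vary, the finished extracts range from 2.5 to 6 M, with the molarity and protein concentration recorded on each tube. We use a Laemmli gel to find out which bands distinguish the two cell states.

The customary first move is to precipitate or dialyze each extract, which takes time, can lose protein, and is often unnecessary. Although guanidinium throws dodecyl sulfate out of solution and interferes with stacking, the following handling can give readable lanes directly. Steps 1, 3 and 4 deserve the most care.

1. **Set all extracts to about 3 M guanidinium.** For volume V at molarity C, add V(C/3 − 1) of water above 3 M, or V(3 − C)/5 of 8 M stock below it. Thus, 20 µL at 2.5 M needs 2 µL of stock. Equal salt keeps neighboring lanes running alike. Calculate protein loads from the new volumes.
2. **Mix four parts sample with one part 5× Laemmli buffer, boil, and load.** Guanidinium is now about 2.4 M. Working quickly should limit precipitation in the tube.
3. **Apply 80 V until solid appears in the wells and the dye front has entered the stacking gel.** Wait for both signs, because rinsing sooner can wash the sample away. The solid is expected, and enough SDS-coated protein probably moves into the gel while it stays behind.
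4. **Turn off the power, flush each well, and refill the gel compartment with fresh running buffer.** This clears the blockage and surplus salt.
5. **Complete the run and stain with Coomassie or silver.** Even lane widths and distinct bands at all sizes indicate usable separation.
6. **Correct any faults.** For distortion, review the salt matching and reduce the volume. For weak staining, check the input and delay flushing a little. Reserve ethanol precipitation for persistent failures or very dilute extracts.

This procedure has had little testing, and its recovery is unknown. For each new sample type, look for losses or mobility changes by running a known protein mixture with and without guanidinium in widely spaced lanes. Higher molarities, other gel chemistries and absolute quantification need separate validation.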